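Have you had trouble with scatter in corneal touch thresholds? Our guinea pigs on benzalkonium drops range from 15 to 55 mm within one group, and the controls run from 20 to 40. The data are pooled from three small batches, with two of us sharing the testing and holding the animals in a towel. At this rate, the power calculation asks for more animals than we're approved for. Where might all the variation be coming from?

I'd suspect tester and batch differences first, with real variation in the benzalkonium response on top. Controls spanning 20 to 40 mm suggest that a good part of the scatter is measurement. Plot the existing values by tester, batch, day of the model and time since dosing, then have both of you measure the same six to eight animals twice, blinded and with a rest between rounds. A consistent offset points to technique, poor repeatability within a tester points to handling or scoring, and animals that stay high or low for both of you are really different.

For technique, use one tester if you can, or keep each animal with the same person, balanced across groups. Touch the central cornea perpendicularly until the filament just bends, descend from 60 mm in 5 mm steps, and take the longest length giving at least three blinks in five touches. Brushing a lash or whisker gives falsely high readings, and an occasional sham approach will reveal visually triggered blinks. A tight towel can make guinea pigs freeze or pull on their lids, so habituate them to a loose wrap for three to five days.

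If batches differ, check the filament and room humidity, since nylon softens in damp air and kinks with use. Match animal age, drop volume and the day of the model as well. With continued 0.2% benzalkonium plus scopolamine, guinea pig corneas tend to be numb around day 10 and hypersensitive by day 21, so your 15 and 55 mm animals may be at different stages. On that regimen, take baselines from about day 21, once edema and ulcers have largely resolved. Other regimens may differ, so follow one batch for at least three weeks to check. Compare thresholds with staining and edema, and always test before the day's first dose.

You may not need more animals. Average two or three baseline sessions, randomize within batch, and analyze with baseline as a covariate and batch and tester as factors, keeping the animal as the unit. Redo the power calculation with the residual standard deviation, because the pooled figure includes those removable differences. If it's still too large, consider hypertonic saline wiping or eye closure as the primary endpoint.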